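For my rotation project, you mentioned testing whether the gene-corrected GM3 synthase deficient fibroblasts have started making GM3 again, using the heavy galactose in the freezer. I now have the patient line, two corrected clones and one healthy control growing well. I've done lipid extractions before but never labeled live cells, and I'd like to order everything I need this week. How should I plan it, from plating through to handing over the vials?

I'd label all four lines for 48 hours and look for heavy GM3 alongside its precursor, lactosylceramide (LacCer). Pilot the control and patient lines at 24, 48 and 72 hours first to confirm the timing.

Check that the freezer stock is 13C6-galactose; 100 mg is plenty. Order high-glucose (25 mM) DMEM, dialyzed FBS, ordinary galactose, LC-MS grade methanol, chloroform, a GM3 reference standard, deuterated GM3 and LacCer standards, a BCA kit, glass tubes with PTFE-lined caps and insert vials. Have the core confirm that the standards won't overlap your labeled masses.

- Plate about 150,000 cells per well in six-well plates, with three labeled wells and one unlabeled well per line.
- At 70% confluence, rinse and add 2 mL of high-glucose DMEM with 10% dialyzed FBS and 2.5 mM sterile-filtered heavy galactose. Give the unlabeled wells ordinary galactose. Don't lower the glucose to favor the tracer. That can sharply reduce labeling, probably because fibroblasts need glucose to fuel lipid synthesis.
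- To harvest, wash three times with cold PBS, scrape, pellet and freeze at minus 80.
- Sonicate each pellet in 120 µL water and save 20 µL for BCA. Add internal standards (start around 20 pmol each) and 1 mL of 1:2 chloroform:methanol. Include a cell-free blank.
- Sonicate, spin, collect the supernatant and re-extract once. Keep it single-phase, because a Folch split loses GM3 into the upper layer.
- Dry under nitrogen, redissolve in 100 µL methanol, spin and transfer to vials.

Hand over a sample list and request M+0, M+6 and M+12 for the 16:0, 24:0 and 24:1 species of both lipids, since label can enter both their galactose and glucose. Expect most of the labeled signal at M+12.

Successful correction should give labeled GM3 clearly above the patient line, which should make labeled LacCer but little or no labeled GM3. Unlabeled GM3 doesn't prove rescue, because even dialyzed serum supplies it. If the healthy control labels weakly, use 72 hours and 2% serum for every line. Once it works, run three separate passages.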